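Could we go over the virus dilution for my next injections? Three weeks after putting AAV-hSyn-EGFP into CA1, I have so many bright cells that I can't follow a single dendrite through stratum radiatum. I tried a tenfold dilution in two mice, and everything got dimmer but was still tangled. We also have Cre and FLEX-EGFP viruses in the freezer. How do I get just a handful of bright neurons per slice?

Dilute the Cre virus and keep FLEX-EGFP concentrated. Cre then sets how many cells are labeled, while each still gets enough EGFP copies to be bright.

Mix them so that FLEX-EGFP ends up at 2 to 5 × 10¹² vg/mL. Assuming a Cre stock near 10¹³, try final dilutions of 1:10,000, 1:30,000 and 1:100,000, two hemispheres each. Dilute serially on the day in PBS with 0.001% Pluronic F-68, using low-binding tubes, because dilute virus sticks to plastic.

Inject 100 to 200 nL and wait three weeks. Include a FLEX-only injection to check for leak, and cut 150 to 200 µm sections to keep more of each dendrite intact.

If it's still crowded, image the edge of the injection and drop Cre another threefold. If cells are sparse but dim, immunostain for GFP.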